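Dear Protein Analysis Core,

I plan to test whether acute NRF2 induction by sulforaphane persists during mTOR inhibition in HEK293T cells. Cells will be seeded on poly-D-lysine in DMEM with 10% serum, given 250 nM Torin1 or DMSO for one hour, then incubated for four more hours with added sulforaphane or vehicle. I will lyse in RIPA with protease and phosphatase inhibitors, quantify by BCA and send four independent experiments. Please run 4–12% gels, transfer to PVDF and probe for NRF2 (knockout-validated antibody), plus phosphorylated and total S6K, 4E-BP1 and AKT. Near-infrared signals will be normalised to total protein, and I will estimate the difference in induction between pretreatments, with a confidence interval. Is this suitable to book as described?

Your measurement is the amount of NRF2 present after four hours of sulforaphane, so let us trace what sets that band. NRF2 is continually made and rapidly destroyed through KEAP1. Sulforaphane interrupts that destruction, allowing newly made protein to accumulate.

Torin1 reduces translation, so it could shrink the response without altering KEAP1 sensing at all. That would matter if we were claiming a particular mechanism. However, you are asking whether induction persists during mTOR inhibition, and reduced synthesis would be a legitimate part of the answer. Torin1 could also shift basal NRF2, but each pretreatment has its own vehicle comparison, so we can separate that shift from induction.

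Could we see a band without any real response? NRF2 migrates well above its predicted mass, and some antibodies detect unrelated proteins nearby. Knockout validation addresses that concern, while sulforaphane after DMSO shows what induction looks like in these cells. Movement into the nucleus could hide protein in a gentle cytoplasmic extract, but RIPA generally recovers nuclear NRF2 adequately. A faint basal band would make fold changes unstable, although your difference in induction can be estimated directly from normalised signals.

We might also see apparent persistence simply because Torin1 had failed. Your phosphorylation panel covers this, with S6K and 4E-BP1 reporting mTORC1 and the usual AKT serine 473 site reporting mTORC2. Both the dose and the pretreatment time are reasonable, and the inhibitor remains present throughout. Sulforaphane may affect these signals itself, which your four conditions will reveal. Finally, total protein normalisation avoids relying on one housekeeping protein, and five hours of treatment should change bulk protein content only modestly.

I am fairly confident that none of these risks undermines the comparison, so go ahead and book it as described. The result will tell us how much acute NRF2 protein accumulation survives mTOR inhibition in these cells, and your confidence interval will show how large a reduction remains compatible with the data.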